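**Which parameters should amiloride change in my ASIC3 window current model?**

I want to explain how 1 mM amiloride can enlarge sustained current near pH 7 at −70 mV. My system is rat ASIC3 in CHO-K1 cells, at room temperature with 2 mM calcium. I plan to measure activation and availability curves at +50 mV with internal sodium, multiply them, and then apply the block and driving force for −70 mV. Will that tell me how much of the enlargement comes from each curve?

**Best answer**

You need the availability curve measured at −70 mV. Window current flows where activation overlaps with incomplete desensitization, so moving steady-state desensitization toward acid widens the window. Your dose moves it roughly 0.4–0.7 pH units at −70 mV, but only about 0.1 under your proposed conditions. Your model would omit most of that change and could wrongly credit activation with the difference.

Your approach assumes that depolarization relieves block and leaves all gating effects intact. That is true of slowed open-state desensitization and of potentiation at pH 7 relative to pH 6. Seeing those survive tells you nothing about the availability shift, which likely relies on the pore.

Here is how I would get the inputs.

1. Choose one internal solution for both −70 and +50 mV. The loss is known with sodium replacing potassium, and it is an open question whether that substitution matters. Keep calcium at 2 mM, as higher levels diminish the shift.
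2. At each potential, give 20 seconds near pH 6.9 with or without amiloride, followed by drug-free pH 6. Express the peaks as fractions of responses from pH 8.
3. Confirm that control desensitization is comparable at the two potentials and that amiloride protects at −70 mV. If it also protects at +50 mV, compare sodium and potassium internals before building in a pore mechanism.
4. Extend to a range of conditioning pH values, and try longer exposures. Amiloride slows entry into desensitization, and your calculation assumes equilibrium.
5. Measure activation and block across voltage separately. If you use recovery or onset rates, check those too, since they cannot yet be assumed to transfer between voltages.

Don't add an extracellular binding step merely because E79A or E423A eliminates the shift. Both move the drug-free midpoint substantially alkaline, so lost binding and changed gating look alike.

Build the model from curves recorded at −70 mV, and test it against sustained current at that same potential.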